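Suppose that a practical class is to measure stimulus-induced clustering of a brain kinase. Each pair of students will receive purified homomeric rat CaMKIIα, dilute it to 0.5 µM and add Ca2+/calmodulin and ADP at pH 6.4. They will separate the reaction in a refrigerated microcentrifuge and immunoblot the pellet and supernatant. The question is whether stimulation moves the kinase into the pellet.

A microcentrifuge can mislead when the enzyme is pure CaMKIIβ. At 0.5 µM, the main adult rodent form of β shows barely any induced pelleting at 16,000 × g, although the increase is clear at 100,000 × g. This class is working with α, whose pellet grows strongly on induction at 16,000 × g, so the ordinary spin is the right one.

Starting from pre-cleared stock, incubate the kinase for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP. The buffer is 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Prepare a non-induced tube at pH 7.4 with 50 mM EGTA, leaving out calcium, calmodulin and ADP.

Spin both tubes at 16,000 × g for 30 min at 4 °C, and blot equal proportions of each pellet and supernatant. Report the induced pellet relative to the non-induced pellet as the measure of α clustering.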